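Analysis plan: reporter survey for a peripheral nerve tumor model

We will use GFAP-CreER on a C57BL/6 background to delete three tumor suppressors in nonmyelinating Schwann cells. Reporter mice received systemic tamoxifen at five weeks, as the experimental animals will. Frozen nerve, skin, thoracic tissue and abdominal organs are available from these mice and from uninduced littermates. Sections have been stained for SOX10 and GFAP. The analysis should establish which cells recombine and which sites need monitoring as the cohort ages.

We will add CD31 to every tissue, because a glial panel cannot identify endothelium, and labeled cells along vessels could pass for Schwann cells. GFAP-CreER can recombine in a small fraction of skin endothelial cells. Losing Pten and Trp53 leaves those vessels without lesions, yet additional loss of Ptpn12 can produce angiosarcoma in almost every animal.

Skin from the head, extremities and perianal region will be scored first, then mediastinum and the remaining tissues, even if they look unlabeled. Scorers will locate CD31-positive vessels before viewing the reporter channel. Candidates will be confirmed in confocal stacks with nuclear ERG, and PROX1 will identify lymphatics.

For each site, we will divide double-positive cells by endothelial cells examined, keeping uninduced controls separate. Zero among N cells gives a 95% upper bound near 3/N, so excluding 0.1% requires about 3,000 cells, spread across sections and mice.

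Confirmed labeling will prompt CD31/Cre co-staining and regular checks for dark skin lesions, although it does not predict tumors. The evidence rests on one line, mainly on FVB, so our background needs its own counts.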